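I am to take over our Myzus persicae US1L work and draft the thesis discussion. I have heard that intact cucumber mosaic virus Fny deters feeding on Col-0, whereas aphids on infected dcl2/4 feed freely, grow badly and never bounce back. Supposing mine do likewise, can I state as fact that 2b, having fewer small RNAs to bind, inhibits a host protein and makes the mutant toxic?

No, that is only a possible explanation. The pattern suggests toxicity, but the aphids might instead be swallowing more of a toxin that deterrence usually limits.

What I can establish is which infection reproduces normal deterrence. In dcl2/4 only the 2b deletion does, although both viruses reduce growth. I will run mock, intact and deletion treatments in both hosts together, check titers, and add feeding recordings and recovery on healthy plants to my weighings. I will report those responses against intact virus in Col-0 and present the host-protein idea as a hypothesis.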